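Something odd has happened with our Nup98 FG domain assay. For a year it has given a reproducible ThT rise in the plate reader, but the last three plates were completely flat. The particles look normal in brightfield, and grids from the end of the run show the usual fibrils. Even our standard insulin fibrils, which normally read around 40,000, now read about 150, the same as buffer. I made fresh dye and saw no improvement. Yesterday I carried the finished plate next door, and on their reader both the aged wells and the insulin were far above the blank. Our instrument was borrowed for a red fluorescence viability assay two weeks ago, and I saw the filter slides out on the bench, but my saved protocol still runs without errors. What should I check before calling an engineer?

Most likely the filters were swapped or put back in different positions. Many readers only know which slot to use, so your protocol can run happily through the red assay's filters. The reading next door shows that your samples and dye are fine.

Check these in order, rereading insulin and buffer after each change:

1. Eject the slides and read the labels on the filters themselves. You want about 440 to 450 nm for excitation and 480 to 490 nm for emission. Check that the slots match the software's filter table and that the slides are correctly oriented and seated.
2. Check the dichroic mirror or optic module, if there is one. ThT needs a cutoff between those two bands, or a 50% mirror.
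3. Compare your settings with an old successful run, especially gain, focal height and top or bottom reading.

Ask the borrower what they moved, since your filters may still be in their box. If everything matches, try fluorescein with its own filters. A good signal points to a damaged ThT filter, while no signal suggests a lamp, detector or light path fault, which is when to call the engineer.

Meanwhile, use the reader next door. The lost kinetics can't be recovered, so read an insulin well before each long run.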